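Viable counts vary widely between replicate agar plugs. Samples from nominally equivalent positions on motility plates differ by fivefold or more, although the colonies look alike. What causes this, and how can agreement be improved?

The likeliest cause is uneven release of cells from the agar, since a fragment holding hundreds of cells still gives one colony. I would homogenise more thoroughly first, then work through the rest in this order.

1. Break up the gel completely. Put each plug in 1 mL of saline or PBS with a few sterile 3 mm glass beads and vortex for a timed minute or two, until no fragments remain. Use a disposable pestle for firmer agar. Avoid melting, which kills the cells.

2. Sample relative to the front. Density can change severalfold within a millimetre or two of a chemotactic ring, so equal distances from the inoculum may not be equivalent. Mark positions just before sampling, work quickly, and pool three or four plugs from around the ring.

3. Control the amount of agar. Soft plugs tear and slip, so take the full depth with a cut pipette tip or sterile straw, collect into preweighed tubes, and report CFU per gram. Pour a fixed volume, such as 25 mL per 90 mm plate, on a level surface and standardise drying.

4. Tighten the dilutions. Mix and change tips at every step, plate promptly, and count plates with 30 to 300 colonies. If microscopy shows clumps, try 0.05% Tween 80 in the diluent after checking that your strain tolerates it.

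To locate the problem in one run, make three independent dilution series from one homogenate, then homogenise it further and count again. Disagreement between series points to pipetting or remaining clumps, while a rise after further mixing shows incomplete release. If neither occurs but weight-corrected plugs still differ, position is the likely cause.

Agreement within about twofold is a reasonable target. Compare log counts from at least three independent plates, treating plugs from one plate as subsamples. If small plugs remain erratic, homogenise a whole ring or sector, which averages out the local variation.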